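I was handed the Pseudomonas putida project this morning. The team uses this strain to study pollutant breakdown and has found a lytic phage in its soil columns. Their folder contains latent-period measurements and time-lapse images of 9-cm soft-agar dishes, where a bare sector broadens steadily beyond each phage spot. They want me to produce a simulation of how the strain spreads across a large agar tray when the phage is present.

I should run 24-cm plates before fitting anything to those sectors. Killing spares the local attractant, which can pull the surviving edges around until they join and carry just a thin strip of infection forward. If I tune a model to keep the sector broadening, I may be making an early phase permanent.

I'll first passage leading-edge cells to a stable speed so that faster mutants don't deform the front. Then I'll inoculate near a corner, put phage roughly 2 cm ahead, and add mineral oil against evaporation. I need several doses, from a few particles up to about 10,000. I'll record around 48 hours and take differences between consecutive frames, so I don't confuse lysis in the rear with a gap at the front. My test for steadiness is a plateau in gap width together with equal infection and front speeds.

For the reaction-diffusion-advection code, two decisions matter most to me. Nutrient R and attractant a must be separate variables, because one shared resource straightens the boundaries artificially. Infection also needs L ≈ 1/CV² successive stages, using the coefficient of variation of the team's latent periods. With a lone exponential stage, I could get endless divergence and mistake it for agreement with their pictures.

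The rest is bookkeeping. With growth half-saturation constant K, I'll set f = R/(R+K), lysis rate ηf and burst size 1+βf, which restrains clearing where food is gone. Infected cells will consume and move but never divide. Drift will be χ∇ln[(1+a/a₋)/(1+a/a₊)], with a₋ and a₊ as sensing limits. I'll taper phage reactions off below one virion per grid cell so that fractional particles can't start infections.

Front speed will calibrate χ and bacterial diffusion. After checking shapes through time, I'll predict a relocated phage spot without retuning.

I can't assume closure for P. putida until I see it. Even then, days on uniform agar won't settle what happens in soil, with resistant mutants or with temperate phage.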